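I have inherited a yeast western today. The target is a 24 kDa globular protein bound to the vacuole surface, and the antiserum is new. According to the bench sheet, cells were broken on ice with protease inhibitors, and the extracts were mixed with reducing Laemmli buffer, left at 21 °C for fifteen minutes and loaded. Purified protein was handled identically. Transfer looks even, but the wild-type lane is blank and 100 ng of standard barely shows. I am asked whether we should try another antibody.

Blank lanes come from scarce protein, weak detection or losses during preparation. With a membrane-associated target, even a small globular one, boiling can wipe out the band, so boiled samples would send me to an unheated comparison first. These never went above 21 °C, however, so heat cannot be responsible. The feeble standard points to poor detection, and suspecting the antibody is reasonable. I will check the secondary and substrate, then try another primary against a dilution series of purified protein spiked into extract. For now, I am logging the target as "not detected."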